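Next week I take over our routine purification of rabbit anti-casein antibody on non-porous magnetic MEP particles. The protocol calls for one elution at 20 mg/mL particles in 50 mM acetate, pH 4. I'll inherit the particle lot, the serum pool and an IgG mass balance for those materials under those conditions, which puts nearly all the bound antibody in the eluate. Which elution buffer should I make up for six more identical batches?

At around 20 mg/mL, MEP particles can hold on to most of their rabbit antibody in weak acetate, and 0.5 M then improves release at the expense of purity. This varies from lab to lab, so what counts is a measurement on our own material. I already have one. The mass balance covers my particles, serum and working concentration, and shows almost complete release. Stronger buffer would have little to add except albumin. I'll make up 50 mM acetate at pH 4 and run all six batches as written.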